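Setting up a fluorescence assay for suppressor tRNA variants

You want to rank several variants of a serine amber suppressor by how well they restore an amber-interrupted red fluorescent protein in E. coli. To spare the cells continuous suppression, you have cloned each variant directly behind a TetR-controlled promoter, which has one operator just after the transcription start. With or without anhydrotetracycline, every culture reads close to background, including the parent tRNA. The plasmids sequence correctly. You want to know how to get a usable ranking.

Do not score the variants as inactive yet. An operator after the transcription start is copied into RNA, so every variant begins with a foreign 5′ extension. It is tempting to assume that RNase P will remove this as it removes natural leaders, but such an extension can abolish suppression altogether.

Rebuild the parent construct first, so that its transcript cuts itself.

1. Leave the operators where repression requires them.
2. Insert a self-cleaving hammerhead ribozyme after the transcribed operator. The ribozyme tolerates extra RNA upstream.
3. Join the mature tRNA directly to the ribozyme, so that cleavage falls immediately before the tRNA's first nucleotide. Check this junction with particular care, because any spacer or cloning scar after the cut stays on the tRNA.
4. Make the ribozyme's 5′ arm complementary to the tRNA's first several bases. Any variant that changes those bases will need its own matching arm.
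5. End the unit with a processable 3′ trailer and a terminator.
6. Measure fluorescence per optical density with and without the ribozyme, both induced and uninduced. Use reporter-free cells to establish background.
7. Include a known constitutive suppressor to confirm that the reporter works, and a catalytically dead ribozyme to test whether any rescue requires cleavage.

If induced signal returns only with the active ribozyme, move all the variants into that design and rank them there. If even the constitutive suppressor gives no signal, troubleshoot the reporter first.

The evidence for this failure and its repair is limited to one promoter and one tRNA, so let these controls decide whether it applies to your pair. Why host processing can fall short is unresolved. Inserting a native tRNA leader is an untested alternative, and should not be your only plan.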